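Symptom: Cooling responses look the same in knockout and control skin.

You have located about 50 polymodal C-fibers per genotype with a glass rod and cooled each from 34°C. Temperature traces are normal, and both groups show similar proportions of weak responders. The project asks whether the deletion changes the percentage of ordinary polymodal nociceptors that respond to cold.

Proceed with the usual comparison. Rod sampling misleads when a conclusion covers all remaining cold sensitivity, because 50 units can miss a sparse class of strong responders. That calls for an added non-contact ice search in each genotype. Your question concerns prevalence within a common fiber type, which the rod samples appropriately, and ice-selected units would inflate the figure. Divide responders by units tested in each genotype, give the difference with its confidence interval, and word the conclusion for polymodal nociceptors.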